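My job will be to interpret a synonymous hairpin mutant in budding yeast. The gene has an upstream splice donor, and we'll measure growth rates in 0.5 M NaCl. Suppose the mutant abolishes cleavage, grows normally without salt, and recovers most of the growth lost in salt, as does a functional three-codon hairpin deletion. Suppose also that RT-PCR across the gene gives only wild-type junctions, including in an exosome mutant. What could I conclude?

A general growth advantage might masquerade as rescue, but the normal rate without salt disposes of that.

This design replaces one signal with new sequence, which can sometimes recruit different machinery and cancel part of the benefit. With a donor upstream, synonymous changes can form a splice acceptor and probably divert RNA into decay, making cleavage look less important than it is.

For that to happen, though, the edit must produce new splicing. Here there would be no added junction even where unstable products are preserved, and a differently built allele would give the same rescue. Either allele would serve.

I'd therefore read the result at face value. I'll calculate the fraction of the salt-induced growth deficit that the synonymous mutant recovers, give its uncertainty across independent cultures, and conclude that cleavage of this hairpin accounts for most of the deficit at this salt concentration.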